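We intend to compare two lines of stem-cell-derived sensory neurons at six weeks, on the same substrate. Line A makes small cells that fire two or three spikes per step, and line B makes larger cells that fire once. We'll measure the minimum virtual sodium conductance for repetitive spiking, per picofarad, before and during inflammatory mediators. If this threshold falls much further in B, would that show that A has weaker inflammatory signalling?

You would be comparing changes between groups that probably start in different places. Two groups can be driven to an identical final state and still show very unequal responses, simply because one was most of the way there.

Line A's extra spikes hint that it is near its tipping point already. That is how small native DRG neurons behave: mediators bring them and their medium–large neighbours to a similar threshold, yet the absolute fall in the larger cells can be four times greater. This is only a suspicion for cultured lines, but you could end up blaming A for a signalling defect that it doesn't have.

Plot starting and final thresholds for every cell. Obtain both from −65 mV, each at its own rheobase, and require more than three spikes so that A's occasional triplets don't count. Enter zero where mediators alone cause repetitive firing, and compare absolute differences with baseline accounted for. If A starts low and the lines converge, this assay can't establish weaker signalling, and you need another readout for that. If they start alike and only B falls, your interpretation gains support. For later drug tests, favour the line with a high baseline and a large, confirmed fall.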